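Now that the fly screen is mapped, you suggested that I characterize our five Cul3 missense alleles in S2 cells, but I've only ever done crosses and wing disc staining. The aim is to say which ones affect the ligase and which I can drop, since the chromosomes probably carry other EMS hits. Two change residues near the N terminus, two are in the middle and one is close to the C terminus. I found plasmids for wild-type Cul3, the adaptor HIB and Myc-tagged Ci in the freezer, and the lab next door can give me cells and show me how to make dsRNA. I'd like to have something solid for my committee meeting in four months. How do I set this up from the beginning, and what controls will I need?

Deplete endogenous Cul3 and ask which alleles restore Ci degradation. Spend month one making and sequencing the five mutants and preparing dsRNA against Cul3 UTRs absent from your plasmid. UAS plasmids also need actin-Gal4.

In month two, establish wild-type rescue. Give cells 15 µg dsRNA per six-well well for three days, transfect Myc-Ci, HIB, Cul3 and GFP for normalization, and blot two days later. Include lacZ dsRNA, no-HIB and empty-vector controls.

Then test all alleles three times, checking Cul3 levels and titrating DNA, since overexpression hides weak defects. If time permits, test HIB binding for defective N-terminal alleles and neddylation for the C-terminal one. Even a mild substitution in the middle might leave both normal yet weaken HIB's binding to Ci. For unexplained defects, compare Ci recovered per HIB in pulldowns, after brief MG132 treatment to equalize Ci.

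Start crosses to a Cul3 deficiency now, and stain mutant disc clones for Ci as your fallback. Only drop alleles that both rescue and complement.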